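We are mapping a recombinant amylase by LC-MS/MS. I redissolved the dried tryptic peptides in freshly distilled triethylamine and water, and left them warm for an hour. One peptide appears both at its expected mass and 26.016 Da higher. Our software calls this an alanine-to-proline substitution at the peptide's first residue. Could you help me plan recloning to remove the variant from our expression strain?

Such pairs can arise after digestion. Even distilled triethylamine can contain acetaldehyde, whose N-terminal adduct adds C₂H₂, exactly matching alanine to proline. Accurate mass therefore cannot justify recloning.

Split a fresh digest three ways, using no triethylamine, untreated triethylamine and pretreated triethylamine. For pretreatment, add n-propylamine at 7–9 mol% of the triethylamine and wait 20 minutes at room temperature before adding peptides. If the heavier form appears only with untreated reagent, keep your strain and change the preparation. If it persists without triethylamine, sequence the construct before recloning.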